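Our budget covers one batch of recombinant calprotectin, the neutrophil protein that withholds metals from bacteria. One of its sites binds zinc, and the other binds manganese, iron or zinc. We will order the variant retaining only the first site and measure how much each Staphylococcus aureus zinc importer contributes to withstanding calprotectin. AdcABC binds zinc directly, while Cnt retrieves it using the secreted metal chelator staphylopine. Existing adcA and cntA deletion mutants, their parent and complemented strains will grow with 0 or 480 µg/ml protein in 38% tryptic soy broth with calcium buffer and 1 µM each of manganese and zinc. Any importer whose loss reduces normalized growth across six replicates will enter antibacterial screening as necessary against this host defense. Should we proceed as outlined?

Calprotectin is about 24 kDa per heterodimer, so 480 µg/ml is roughly 20 µM. The variant therefore offers 20 µM of zinc sites against 1 µM added zinc and probably several micromolar from the broth. That should be enough capacity, and the calcium supports tight binding, so simple saturation does not worry me much. Unrelated growth defects in the mutants are also covered by the protein-free normalization and complemented strains.

The harder question is where the zinc sits and who can retrieve it. With the variant, it is held only at the three-histidine, one-aspartate site. Native calprotectin also has the six-histidine site, which binds zinc very tightly and releases it very slowly. With protein in excess, free zinc is approximately the dissociation constant multiplied by the ratio of occupied to empty sites. Removing a site thus changes the zinc supply even when nearly all the metal remains bound. A surface receptor and a secreted chelator need not respond equally. Either importer might suffice against the variant, making both single mutants look healthy, while only one can compete with the intact protein.

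Manganese and iron also stay available when that second site is missing. Native calprotectin would withhold them, weakening manganese-dependent oxidant defense and changing metabolism. Cnt expression responds to iron as well as zinc, so the balance between the importers could shift again. The variant does isolate zinc withholding neatly, but the screening decision concerns necessity against the whole defense. Six replicates would only make the answer to the narrower question more precise.

I would spend the single batch on wild-type calprotectin with both sites intact and keep the strain comparison as outlined. I am unsure how far the importers' apparent contributions would change, but confident that the variant alone cannot establish them, and it carries a real risk of leaving the important target out of your screen.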